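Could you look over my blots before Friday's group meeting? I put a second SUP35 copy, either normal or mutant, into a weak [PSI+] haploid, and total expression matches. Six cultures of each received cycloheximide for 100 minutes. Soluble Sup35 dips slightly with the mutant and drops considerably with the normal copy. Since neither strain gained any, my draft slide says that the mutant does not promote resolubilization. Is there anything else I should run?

Compare the mutant with your normal-copy strain first, using R = soluble after / soluble before for each culture. Weak [PSI+] aggregates continue to take up monomer without translation, so enhanced release can appear as a smaller drop, with R still below 1.

Next, repeat both strains, splitting each culture between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. Change the slide to support resolubilization only if the mutant's R is significantly above the control's and guanidine significantly deepens its decline. That second result argues against simple failure to incorporate.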